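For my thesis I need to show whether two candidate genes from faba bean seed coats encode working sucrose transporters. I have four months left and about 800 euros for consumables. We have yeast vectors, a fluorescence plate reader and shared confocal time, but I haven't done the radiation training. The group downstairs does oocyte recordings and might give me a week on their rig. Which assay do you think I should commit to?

I'd commit to yeast growth complementation in SUSY7/ura3, which needs a working transporter to grow well on sucrose. It tests sucrose itself, needs no isotopes and should fit your budget. Esculin is a useful addition, but some real sucrose transporters don't carry it.

1. Request the strain and a potato SUT1 control now, since shipping and paperwork may be the slowest step. Meanwhile, check whether your candidates are SUTs or SWEETs, as seed coats express both.
2. In month one, clone each into a URA3 vector with a constitutive promoter, both untagged and GFP tagged, and sequence them.
3. In month two, spot tenfold dilutions of three washed, independent transformants on minus-uracil plates containing 2% sucrose at about pH 5, with matching glucose plates. Include empty vector and score over 3 to 7 days at 30 °C. Filter sterilise the sucrose, because hydrolysis gives background growth.
4. In month three, check localisation by confocal and try 1 mM esculin for an hour at pH 4, reading at 367/454 nm. For a SUT4-type candidate, also try 8 mM at pH 5, since low affinity can hide uptake at 1 mM. This doesn't always help, so check it with matched vector and 20 mM sucrose competition. That leaves a month for repeats and writing.

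Pencil in the oocyte week for month three. It is best for proving proton coupling or retesting a SUT that fails in yeast, but SWEETs and other uncoupled facilitators give no transport current. For those, or any ambiguous result, ask a trained colleague to run labelled sucrose uptake.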